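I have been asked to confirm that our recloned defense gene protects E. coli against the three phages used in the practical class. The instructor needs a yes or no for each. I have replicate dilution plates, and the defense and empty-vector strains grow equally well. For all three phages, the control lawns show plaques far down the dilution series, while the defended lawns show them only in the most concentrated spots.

Plaque counts record how many infections become visible, so they can miss a defense that only trims the yield per cell. That would send me to measure multiplication in liquid if any pair looked weak or negative, or if I had to rank homologs. Here, though, every phage loses orders of magnitude in plating, which already demonstrates protection. I will divide each defended titer by its control titer, report that efficiency of plating with the spread across replicates, and tell the instructor that the answer is yes for all three.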